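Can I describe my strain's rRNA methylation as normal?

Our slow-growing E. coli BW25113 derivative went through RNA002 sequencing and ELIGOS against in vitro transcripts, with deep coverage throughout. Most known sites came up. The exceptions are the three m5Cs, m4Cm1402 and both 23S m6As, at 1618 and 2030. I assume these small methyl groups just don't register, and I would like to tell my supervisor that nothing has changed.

Look at A2030 first. Each site must be judged by whether wild type shows it, and the two m6As differ despite their identical chemistry. Your other five absences are normal and uninformative, but A2030 is usually called, so you may have reduced RlmJ methylation. Other labs' results vary, so verify that call by running your parent identically. Then compare error rates within five bases of A2030. Transcript-like rates support loss, intermediate rates suggest partial methylation, and parental rates suggest a threshold artefact. If the rate has dropped, sequence rlmJ with its promoter and confirm by SELECT.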